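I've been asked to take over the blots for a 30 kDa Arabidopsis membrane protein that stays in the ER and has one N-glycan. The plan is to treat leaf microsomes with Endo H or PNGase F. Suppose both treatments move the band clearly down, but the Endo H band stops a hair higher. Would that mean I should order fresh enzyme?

The Endo H band would have left the untreated position, and that matters. With only one glycan, uncut protein should stay where it started.

Nor do these enzymes make the same product. Endo H leaves a GlcNAc on the asparagine, while PNGase F takes everything off and turns that residue into aspartate. The Endo H product can run slightly higher, probably because of the sugar, though the new charge could account for some or all of it. The little evidence there is comes from fly rhodopsin, so for my plant protein this is a possibility to test.

I'll take both digests to completion, match their final buffers and stop them. Then I'll load untreated material, each digest and a mixture side by side, in duplicate. Two reproducible bands in the mixture would show that my gel separates the products. One band would mean I can't use this gel to tell one sugar from none.

Either way, I'd score the large shift as Endo H sensitivity, and I won't replace the enzyme over that small gap.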